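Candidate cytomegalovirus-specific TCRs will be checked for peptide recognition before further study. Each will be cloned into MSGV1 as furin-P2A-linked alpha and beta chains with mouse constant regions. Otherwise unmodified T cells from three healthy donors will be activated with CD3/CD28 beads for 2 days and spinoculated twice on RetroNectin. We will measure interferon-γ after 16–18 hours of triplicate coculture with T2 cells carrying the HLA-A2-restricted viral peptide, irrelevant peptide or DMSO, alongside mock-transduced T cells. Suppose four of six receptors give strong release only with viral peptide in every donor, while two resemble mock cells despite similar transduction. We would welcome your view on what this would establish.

This result would establish that four of the receptors confer recognition of the viral peptide on HLA-A2-positive targets, and that they merit further study. The other two show no detectable function in this format.

The controls support that reading. Irrelevant peptide and DMSO exclude a response to T2 cells or peptide loading in general. Mock-transduced cells account for any existing cytomegalovirus-specific memory in the donors, and agreement across three donors ties the response to the introduced receptor.

Since the endogenous TCR remains, one might ask whether hybrids of introduced and native chains could mislead. To create a false positive, hybrids formed with a diverse native repertoire would have to recognise this particular peptide often enough to give strong, selective release in every donor, which is implausible. To create a false negative, mispairing would have to remove nearly all correctly paired receptor. Mouse constant regions preferentially pair with each other and compete well for CD3, while the P2A linkage supplies both chains in similar amounts. Residual mispairing might reduce the signal somewhat, but is very unlikely to explain a split between strong responses and mock levels.

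The four positive receptors should therefore go forward, and the other two can be set aside. Peptide titration and testing against HLA-A2-positive cells that process the antigen themselves are the natural next steps for ranking the four.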